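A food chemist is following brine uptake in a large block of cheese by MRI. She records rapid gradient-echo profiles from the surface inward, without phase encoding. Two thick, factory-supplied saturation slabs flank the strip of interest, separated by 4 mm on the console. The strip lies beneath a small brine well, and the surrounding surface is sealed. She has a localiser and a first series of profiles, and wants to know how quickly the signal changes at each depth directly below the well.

**1. Can she assign these profiles to a strip 4 mm wide?**

She cannot do so until she has measured the strip. Saturation fades over a distance roughly proportional to slab thickness divided by the pulse's time-bandwidth product. Thick slabs can consequently leave a strip several times wider than the console shows. With no encoding across it, cheese beside the well contributes to the same data points as cheese beneath it, distorting the apparent uptake.

**2. How should she choose the slab positions?**

She should take phase-encoded images with her experimental timing, including one with saturation off. For thickness T and signed gap G, the slab centres go at ±(T + G)/2. She starts at +4 mm or slightly more and works downward. Negative values make the slabs overlap, which some instruments require, but she continues only while the centre stays bright enough to use.

At each gap, she averages about ten profiles across the strip and measures the full width at half maximum (FWHM). Dividing centre signal by the reference gives retention. Dividing outside signal by total signal gives leakage, which she calculates for both the FWHM and the intended 4 mm, because a broad strip looks deceptively clean against its own width. She adopts the narrowest setting with adequate temporal SNR and reports the measured width. Each session needs another image to check width, centring and residual fat.

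**3. What if the signal fades before the strip is narrow enough?**

The soft edges are then saturating the strip itself, so she needs sharper, custom-programmed pulses. Two thin Shinnar–Le Roux bands define the strip, and two thick bands, set farther back, suppress the rest. Root flipping lowers their peak RF power. In human 7T work, this design can reach about 4 mm, whereas standard slabs realistically give 6–9 mm. Those sizes are not established for cheese, whose relaxation differs, so she must repeat the profile measurement on her block.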